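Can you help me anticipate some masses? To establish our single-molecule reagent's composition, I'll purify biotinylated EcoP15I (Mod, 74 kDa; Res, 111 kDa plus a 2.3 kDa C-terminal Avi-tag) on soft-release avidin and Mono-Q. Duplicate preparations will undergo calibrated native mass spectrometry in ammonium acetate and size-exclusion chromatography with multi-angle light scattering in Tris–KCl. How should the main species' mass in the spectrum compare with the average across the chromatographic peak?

Native mass spectrometry weighs intact complexes after gentle removal of solvent, giving separate charge-state series for different assemblies. Light scattering combined with a concentration measurement gives the weight-average mass of everything in each slice of the chromatographic peak. When one stable assembly dominates, the two methods measure essentially the same quantity.

Could the biotinylated tag change which assembly forms? A short terminal tag would have to disrupt a subunit interface, and nothing here suggests that it does. More decisively, both instruments receive the same tagged preparation, so any effect would appear in both measurements. That preparation is also the reagent whose composition you want to know.

I would therefore expect the masses to agree within a few per cent. For Res1Mod2, the expected form of EcoP15I, the sum is 2 × 74 + 113.3, or about 261 kDa, with biotin adding only about 0.2 kDa. The spectrum will probably read slightly above the sequence mass because of retained salt and water, usually by less than about 1%. The light-scattering average is less precise and could reasonably fall at roughly 250–275 kDa, with a nearly flat mass profile across the peak's centre.

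Res2Mod2 would be about 375 kDa, a difference far beyond either method's error. Matching values near 261 kDa in both preparations would establish that your reagent contains one tagged Res and two Mod subunits.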